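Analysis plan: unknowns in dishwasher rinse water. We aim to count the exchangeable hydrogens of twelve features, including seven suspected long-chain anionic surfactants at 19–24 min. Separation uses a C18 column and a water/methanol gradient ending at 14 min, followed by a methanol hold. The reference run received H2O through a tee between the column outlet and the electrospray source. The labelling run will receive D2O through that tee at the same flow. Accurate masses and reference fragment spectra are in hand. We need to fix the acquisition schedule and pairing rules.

Retention windows will be centred on the reference times for all twelve features.

Long-tailed surfactants in a methanol hold can elute many minutes earlier when the separation itself runs in D2O/MeOD, and they then need windows starting before the gradient ends. Here, deuterium enters after the column. The analytes are separated in ordinary water and methanol both times, so that shift cannot occur, and wide windows would only add competing targets and false matches.

1. We will keep the eluents, gradient, tubing and added flow identical, and inject standards under both conditions to check routine retention repeatability.

2. We will start with windows of ±0.4 min, adjusting them to cover ordinary drift and the full width of broad late peaks.

3. We will calculate precursors for each plausible number n of hydrogens on O, N or S in the neutral molecule. Relative to the normal ions, fully exchanged [M+D]⁺ gains (n+1) × 1.00628, and [M−D]⁻ gains (n−1) × 1.00628. An acid with one exchangeable hydrogen therefore keeps its negative-ion mass.

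4. We will put these masses on an inclusion list with about 1 m/z isolation and retain full scans. Because the column effluent supplies ordinary hydrogen, we expect partial exchange and will include the intermediate masses. Standards with known counts will show whether the fully exchanged ion is detectable.

5. We will distinguish deuterium from carbon-13, which lies only 0.0029 Da below a single deuterium shift, using accurate mass and the reference isotope pattern.

6. We will confirm pairs by retention time, accurate mass, corresponding fragments and consistent homologue patterns. Counts will come from precursors, because fragments can acquire deuterium in the collision cell.

If a feature is missing, we will inspect the full scan at its usual time for a weak signal or one divided among several labelled forms.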